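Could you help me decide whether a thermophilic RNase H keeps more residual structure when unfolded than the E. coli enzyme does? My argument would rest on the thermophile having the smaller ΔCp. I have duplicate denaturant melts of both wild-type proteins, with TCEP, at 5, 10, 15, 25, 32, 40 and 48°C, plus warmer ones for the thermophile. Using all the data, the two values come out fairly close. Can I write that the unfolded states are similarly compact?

Hold that conclusion, because your E. coli value is probably too low, which could conceal a real difference. That protein's apparent ΔG forms a plateau below 15°C, and including it weakens the curvature that determines ΔCp. One cysteine is needed for the effect, but TCEP does not abolish it. Don't substitute the well-behaved cysteine-free variant as a check.

First, refit the five E. coli temperatures from 15°C upward with ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], using kelvin. Ts is where stability peaks, and ΔHs is the enthalpy at that point.

Next, project the curve to 5 and 10°C. If your measurements sit consistently above it, beyond replicate and prediction error, leave them out and say so. ΔCp should increase and then stabilize as you trim.

Test the thermophile separately, retaining cold points that match its curve. The anomaly is unexplained and well established only in the E. coli protein, so the cutoff does not transfer.

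Finally, bootstrap within temperatures, inspect residuals, and compare the proteins across acceptable cutoffs. A persistent gap would support residual structure without proving it.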